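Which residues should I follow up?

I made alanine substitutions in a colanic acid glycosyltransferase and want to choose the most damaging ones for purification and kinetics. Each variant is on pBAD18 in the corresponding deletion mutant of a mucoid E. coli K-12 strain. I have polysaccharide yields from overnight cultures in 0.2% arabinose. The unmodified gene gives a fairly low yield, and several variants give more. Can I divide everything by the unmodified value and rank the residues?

First find a condition in which the unmodified gene restores production properly, because your entire ranking depends on that reference. Full induction can supply so much transferase that output falls to deletion levels. A weakened or unstable variant might then outperform the normal enzyme, scrambling your order.

1. Transform both the deletion and its parent with either empty vector or the unmodified gene.

2. Prepare starters lacking arabinose and use an assay medium lacking glucose. Promoter leakage alone may be sufficient, and glucose would reduce it.

3. Grow all four strains at zero and 0.2% arabinose, preferably also at 0.0002%, 0.002% and 0.02%. Treat these intermediate doses as provisional, since they can induce a population unevenly.

4. Take growth curves and collect cultures at a similar phase, then normalize yield to cell density. Normalizing an overnight sample will not compensate for a long lag.

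5. Work out percent rescue, 100 × (C − M)/(W − M), separately for each dose. C is the deletion carrying the gene, while M and W are the deletion and parent carrying vector.

6. Look at zero first, and accept reproducible rescue there as real. Choose the lowest dose with normal growth and close to parental output.

7. Check the parent carrying the gene against its vector control. If induction cuts its yield or growth, low yields at that dose cannot identify inactive variants. If it is unaffected and rescue falls short, add more arabinose. If no dose succeeds, move to a single copy driven by the native promoter.

Now remeasure the variants under the chosen condition and rank their percent rescue. Check protein abundance before calling a residue catalytic. A second phenotype is useful too, although its best dose may differ.

Support for this overexpression effect is limited, and its cause is unknown. Your enzyme may really need induction, which these controls will reveal.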